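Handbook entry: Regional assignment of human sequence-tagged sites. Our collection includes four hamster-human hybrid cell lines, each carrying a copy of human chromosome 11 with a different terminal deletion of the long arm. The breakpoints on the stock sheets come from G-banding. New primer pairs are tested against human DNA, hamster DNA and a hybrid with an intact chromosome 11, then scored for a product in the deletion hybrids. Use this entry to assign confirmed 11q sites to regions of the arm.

These breakpoints were defined by banding, which can overlook a small human fragment attached to a hamster chromosome. PCR would still detect it, making a distal site appear proximal.

1. Type every site on all four hybrids. Replicates of one hybrid and the species controls cannot show where a template resides.
2. Add several mapped distal sites spread along 11q, because a retained fragment could miss any single control.
3. Sort the hybrids by arm length and check that losses are nested. A site absent from a longer arm must be absent from every shorter one.
4. Repeat conflicting reactions. If one hybrid reproducibly breaks the order at several sites, stop using its breakpoint and review its karyotype records. Wheat mappers do likewise with deletion 1AL6, which retains some markers that the longer 1AL3 lacks.
5. Using only consistent hybrids, place each site between the breakpoints of the longest negative and shortest positive arms. A wider interval is better than a false boundary.
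6. Compare the assignments with known gene order as an independent check.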